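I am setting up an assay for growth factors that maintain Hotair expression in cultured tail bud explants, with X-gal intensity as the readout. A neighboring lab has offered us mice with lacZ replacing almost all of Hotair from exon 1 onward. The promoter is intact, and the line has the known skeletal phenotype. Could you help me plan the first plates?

Your replacement starts in exon 1, matching the Hotair design that gives the skeletal phenotype but fails to report despite keeping its promoter. Expect little or no specific color, which could make every factor look ineffective. Obtain the allele starting in exon 2, which reports faithfully in embryos, or measure Hotair RNA in wild-type explants. Before screening with either line, stain fresh heterozygous tail buds beside wild-type and proven lacZ tissue, and compare with the endogenous RNA. Save the offered mice for loss-of-function work, where their fuller deletion is an advantage.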